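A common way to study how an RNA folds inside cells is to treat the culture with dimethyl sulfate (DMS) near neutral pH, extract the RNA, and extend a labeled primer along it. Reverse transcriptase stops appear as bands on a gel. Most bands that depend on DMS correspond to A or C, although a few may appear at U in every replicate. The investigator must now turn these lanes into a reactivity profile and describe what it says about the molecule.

Pseudouridine is sequenced as U, yet appears to react more readily with DMS. Reproducible U stops above the untreated control may therefore mark modified bases. Deleting them loses information, while calling them unusual folds overstates the evidence. Keep them in the profile, but restrain folding with A and C only. Then treat RNA unexposed to DMS with the carbodiimide CMCT, strip ordinary G and U adducts with alkali, and repeat the extension. Surviving CMCT-dependent stops indicate pseudouridine. Evidence for the DMS link is limited and varies between laboratories, so test each site.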